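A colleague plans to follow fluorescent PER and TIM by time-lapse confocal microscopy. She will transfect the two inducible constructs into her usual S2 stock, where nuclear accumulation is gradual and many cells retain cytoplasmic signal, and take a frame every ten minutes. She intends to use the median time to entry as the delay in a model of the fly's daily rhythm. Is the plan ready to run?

Expressing just the pair is customary, but even frequent imaging cannot show that their lag belongs to the clock. In one sluggish S2 subline, added importin α1 roughly halves the wait and makes entry more complete, whereas flies given extra keep their usual behavioral period. She should check whether her stock responds too, and if it does, report both timings as sensitive to importin dose. Before putting any delay into the model, she should film cells co-transfected with full-length importin α1 beside cells given the same amount of empty vector.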